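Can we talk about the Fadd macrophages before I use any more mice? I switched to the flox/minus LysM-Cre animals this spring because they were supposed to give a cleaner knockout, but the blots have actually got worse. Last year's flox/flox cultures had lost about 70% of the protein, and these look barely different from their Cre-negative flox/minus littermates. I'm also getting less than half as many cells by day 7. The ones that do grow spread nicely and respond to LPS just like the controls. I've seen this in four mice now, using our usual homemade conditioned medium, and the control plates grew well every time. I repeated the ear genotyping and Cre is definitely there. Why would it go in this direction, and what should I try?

Most likely your true knockouts are dying and you're growing the cells that escaped Cre. Macrophages without FADD are prone to RIPK1/RIPK3-dependent necroptosis. In flox/minus, one deletion makes a null, possibly while progenitors still need FADD, so the survivors are mostly undeleted and match your controls. Needing two deletions may delay the loss until cells tolerate it. Weak Cre activity alone wouldn't halve the yield.

I'd go back to flox/flox and try recombinant M-CSF at 100 ng/mL. That combination can give macrophages lacking FADD's partner, caspase-8, without blocking necroptosis. It doesn't work everywhere and may not carry over to FADD, so pilot it first.

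Split marrow from one flox/flox mouse and its control four ways: conditioned medium or recombinant M-CSF, each with vehicle or Nec-1s (10 to 30 µM). Start on day 0 and refresh every two days. Conditioned medium may contain interferon or other triggers that only the knockouts can't tolerate. Measure death on days 3 to 5, including floaters, then count, blot and run qPCR for the intact floxed allele on day 7. More cells with less FADD in Nec-1s would confirm selection. Freeze spare marrow to save mice.

If you need the rescue, remember that washing out Nec-1s may restart the death, especially with LPS, while leaving it in can mask cytokine phenotypes. Avoid zVAD, which promotes necroptosis.

The dependable fallback is a Ripk3 or Mlkl null background, with matched controls, though that can also alter the phenotype. Meanwhile, don't interpret the normal LPS response as a knockout result, because those cells still have FADD.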